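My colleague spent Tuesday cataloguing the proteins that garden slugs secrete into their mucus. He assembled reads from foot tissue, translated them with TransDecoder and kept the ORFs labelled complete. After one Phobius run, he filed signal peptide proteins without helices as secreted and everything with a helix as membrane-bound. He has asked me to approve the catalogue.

The membrane file needs another look. Even a "complete" ORF can begin upstream of the real start, and that extension can make Phobius mistake a signal peptide for a transmembrane helix. He should restore the 5′-partial ORFs, which may hold whole proteins, and run those too. For every entry with an N-terminal helix and no signal peptide, he should cut back to the closest methionine preceding the helix, then resubmit it to Phobius. Entries that now show a signal peptide and no helix belong in the catalogue, marked as corrected.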